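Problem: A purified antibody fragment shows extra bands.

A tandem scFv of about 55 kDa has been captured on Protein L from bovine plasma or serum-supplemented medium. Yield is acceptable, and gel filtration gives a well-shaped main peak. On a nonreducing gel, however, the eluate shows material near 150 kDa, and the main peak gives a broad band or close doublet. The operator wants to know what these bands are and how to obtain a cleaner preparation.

Likely cause: Bovine proteins have copurified, even though Protein L is usually described as not binding bovine immunoglobulin. IgG is so plentiful that slight retention probably suffices. Albumin can travel in complexes with the product, and a kappa-chain species near 50 kDa coelutes with the monomer, so repeating gel filtration is unlikely to remove it.

Remedy: Subtract the IgG with Protein G, then select fractions by their contents.

1. If starting from plasma, precipitate at 50% ammonium sulfate saturation and redissolve in PBS. This removes most albumin. Avoid 30% saturation, which can lose over half the product. Dilute supernatant can usually be loaded directly.
2. Bind to Protein L, wash, elute with acid, neutralize and exchange into PBS at pH 7.2.
3. Apply the sample to Protein G and **save what passes through**, because a fragment without an Fc should not bind. Expect to remove roughly nine-tenths of the IgG. Protein A is a poorer choice because it can capture VH3-family fragments.
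4. Determine IgG by ELISA and compute removal as 1 − (IgG mass after / IgG mass before). Measure product recovery too.
5. Resolve aggregates, dimer and monomer on Superdex 200. Albumin complexes mostly emerge early, and Protein G cannot be trusted to clear them.
6. Silver stain about 500 ng of each fraction on a nonreducing 8% gel and compare reduced aliquots. Disulfide-linked light chains should drop to around 25 kDa, whereas intact product remains near 55 kDa. Verify product and albumin by blot or ELISA, since they run close together without reduction.
7. Combine the least contaminated monomer fractions, omitting the dimer shoulder.

If kappa chains persist, check for assay interference with an antigen-negative control. Low-salt running buffer is an unproven fix.

This advice rests on limited experience with plasma. Culture medium contains much less IgG, especially with fetal serum, so test your eluate before adding Protein G. Skip that step for serum-free cultures or products that bind it.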